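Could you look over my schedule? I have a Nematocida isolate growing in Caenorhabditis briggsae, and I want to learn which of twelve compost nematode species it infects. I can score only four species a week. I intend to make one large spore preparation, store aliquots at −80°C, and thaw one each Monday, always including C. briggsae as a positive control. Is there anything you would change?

Replace the Monday thaw with a Monday purification. Spores kept at −80°C can stop infecting a marginal host while still infecting C. briggsae, so your control could pass every week as you collect false negatives.

1. Keep infected cultures going, and time each group's larvae for purification day.
2. Purify the spores, filter out worms and eggs, count, and plate that day. Hold them only briefly on ice, since no safe storage period is known.
3. Dose all species equally, using at least two strains each, and add a higher dose. Include C. briggsae and spore-free plates every week.
4. Score meronts and spores after about 72 hours at 23°C, and revisit negatives at 120 hours.
5. Aim for three rounds per group, each with new spores, and log spore age alongside infected and total counts.

If you ever use frozen spores, keep the positives and redo the negatives with fresh ones. The evidence behind this precaution is limited, so consider freezing part of one preparation and retesting it later, at the same dose, on the least susceptible strain it infected when fresh.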